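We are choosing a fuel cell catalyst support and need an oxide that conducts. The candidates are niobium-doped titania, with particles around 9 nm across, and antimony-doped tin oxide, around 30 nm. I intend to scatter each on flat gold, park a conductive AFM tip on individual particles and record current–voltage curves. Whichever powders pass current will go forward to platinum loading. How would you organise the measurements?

Your two powders will hold the tip at very different heights, and the titania will leave it only about 9 nm above the gold. On some setups, insulating particles pass current and cannot be reliably distinguished from conductors below about 20 nm, although tunnelling spans only a nanometre or two. The titania could therefore pass your screen just by being small. Laboratories get different results here, some with far lower limits, so begin with your own instrument.

1. Choose one tip and force, and use the same kind of gold throughout. Sweep bare gold before and after each set to confirm that the tip conducts.

2. Sweep a known insulator, such as silica, at the height of each candidate. This is the step that matters most. If it stays at the noise, spurious current is unlikely at that height, even at 9 nm.

3. If the silica passes current, extend the measurements to silica and gold particles from about 5 to 50 nm.

4. For every sweep on a reference or candidate, record how far the contacting tip sits above the substrate. Do not substitute the nominal diameter.

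5. Plot the slope near zero bias against that height, with bare gold marking the highest measurable conductance. Your cutoff is the height above which silica remains at the noise while the gold particles remain high.

6. Judge each oxide qualitatively from points above the cutoff. This applies to the 30 nm particles too.

7. For a candidate that falls below it, measure a thicker, continuous piece, whose conduction would be indirect evidence for the particles. Check the topography, since loose piles can pass nothing even when the material conducts.

Send an oxide forward on this test if it conducts where the references separate. If all the titania points lie below the cutoff, list it as undetermined and measure a thicker piece before spending platinum on it.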